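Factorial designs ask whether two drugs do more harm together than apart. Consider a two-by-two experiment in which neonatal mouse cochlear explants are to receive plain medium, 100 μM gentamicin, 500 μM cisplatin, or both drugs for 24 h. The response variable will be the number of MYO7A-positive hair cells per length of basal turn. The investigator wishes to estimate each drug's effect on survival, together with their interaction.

A factorial analysis requires a response that means the same thing in every group, and MYO7A positivity fails that requirement here. After a day in 500 μM cisplatin, the basal hair cells of neonatal mouse explants stain very faintly, although nearly all are still in place. Hair cells also remain, with faint MYO7A, when 100 μM gentamicin is included. An antibody count thus records retained cells as dead in two of the four groups, exaggerating the effect of cisplatin and distorting the interaction.

The appropriate response is a structural count. Label every explant with 0.25 μM phalloidin and Hoechst, and acquire confocal stacks. Identify each hair cell from its actin architecture and accept it if its nucleus is intact, however weak its MYO7A signal. Score 100 μm of basal turn in at least four organs per group, applying the same rule to the groups without cisplatin.

Enter one structural count per organ into the two-way model, and estimate both drug effects and their interaction from those values.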